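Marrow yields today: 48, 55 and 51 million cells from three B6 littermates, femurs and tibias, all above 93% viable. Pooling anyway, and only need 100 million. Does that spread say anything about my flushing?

No, your flushing looks fine. Those counts are all within about 7% of the mean, which is no more than you'd expect from counting error and ordinary differences between mice. Around 50 million from two femurs and two tibias is a good yield, and viability above 93% suggests you're handling the cells gently.

You have about 154 million, so go ahead and pool. Pass the cells through a 70 µm strainer, keep them on ice, and recount after the final wash before taking your 100 million, since you'll lose some along the way.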